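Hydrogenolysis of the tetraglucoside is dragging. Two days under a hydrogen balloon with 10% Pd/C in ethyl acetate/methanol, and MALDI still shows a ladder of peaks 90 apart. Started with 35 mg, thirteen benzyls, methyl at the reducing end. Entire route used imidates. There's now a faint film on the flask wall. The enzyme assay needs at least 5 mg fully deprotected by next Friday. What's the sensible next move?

Change the solvent and restart with fresh catalyst. The ladder is partial debenzylation, and the film is very likely those intermediates dropping out as they become too polar for ethyl acetate/methanol. With an imidate route, sulfur poisoning is unlikely. Full conversion would give about 13 mg, so you have some margin.

Filter through prewashed Celite, rinsing the flask and catalyst with THF/water, then warm methanol/water. Spot the dissolved film separately for MALDI: sugars with few benzyls left would confirm the diagnosis. Combine everything and concentrate. Keep the filter cake wet, since it can ignite, and save it until you know your recovery.

Redissolve in about 4 mL of THF/tert-butanol/water, roughly 6:1:3, adjusting until clear. Use peroxide-free THF. Add 35 to 50 mg of 20% Pd(OH)2/C and a drop of acetic acid, purge with nitrogen and then hydrogen, and stir hard overnight. Add more water as the ladder moves down. You want the sodium adduct at m/z 703.

If it stays dissolved but hasn't moved in 24 hours, suspect tired catalyst or poor hydrogen delivery. Use another bottle and go to 5 to 10 bar, or warm to 40 °C if you only have balloons. Watch for peaks 6 above the ladder, which mean benzyls are being saturated to ethers that won't cleave. Switch catalyst batch if they appear.

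Finish by filtering, washing well with water and passing an aqueous solution through a conditioned C18 cartridge. The product elutes in water to about 10% methanol, while benzylated material follows with more methanol and can be resubmitted. Stir with a little metal scavenger resin, since palladium can inhibit enzymes, then filter, lyophilize and check by NMR for aromatic signals.

If it is still incomplete by Tuesday, harvest the finished material on C18, as you only need about 40% yield. Sodium in liquid ammonia is the fallback for the remainder, with an experienced colleague and a day allowed for desalting.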